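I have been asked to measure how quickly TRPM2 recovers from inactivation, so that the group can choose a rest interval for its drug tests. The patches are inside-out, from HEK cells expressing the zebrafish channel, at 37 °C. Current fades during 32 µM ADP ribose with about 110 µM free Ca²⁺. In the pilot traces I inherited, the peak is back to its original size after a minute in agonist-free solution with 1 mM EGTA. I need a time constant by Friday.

My first question is whether the wash is good enough. EGTA at 1 mM leaves about 1 nM free Ca²⁺, and recovery runs at roughly k₀/(1 + [Ca²⁺]/K), where k₀ is the Ca²⁺-free rate and K is the inactivated state's apparent dissociation constant. Inactivated human TRPM2 appears to hold Ca²⁺ so tightly that this wash makes the loss look permanent. For that channel I would use 10 mM CDTA without Mg²⁺ or ADP ribose, reaching low picomolar Ca²⁺, and hope for partial recovery.

But these are zebrafish channels, and their peaks already come all the way back. No trapped pool is waiting to be released, so I will keep the EGTA.

I will inactivate, wash without ADP ribose, and test with a few pulses of 1–2 s. Since I expect a time constant of several seconds, I will sample from about two seconds to a minute. Then I will fit normalized peaks against wash time, excluding the pulses, report the time constant and plateau, and recommend resting for at least five time constants.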